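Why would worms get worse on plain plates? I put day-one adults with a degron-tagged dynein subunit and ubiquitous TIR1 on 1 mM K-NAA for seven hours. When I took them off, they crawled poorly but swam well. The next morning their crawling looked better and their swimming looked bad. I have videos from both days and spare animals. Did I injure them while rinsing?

**Best answer:** A mock-treated, rinsed group will check that, but this pattern can arise without injury. Removing auxin does not replace the protein already destroyed, and each behaviour tolerates a shortage for a different time. Swimming may simply have reached its limit overnight.

To find out, leave worms on K-NAA and test both gaits at several times between 1 and 24 hours. Offset the starts so everyone is the same age when filmed. Use adults, since larvae can lose these behaviours in a different order. If swimming takes over seven hours to falter, good swimming at removal was expected.

Now repeat your pulse, quantifying the subunit and both gaits at 0, 24 and 48 hours after rinsing, against age-matched controls. Protein that stays low beyond the swimming onset time supports a delayed defect.

Also compare untreated tagged worms with and without TIR1. A swimming deficit there would hint at sensitivity to prolonged partial depletion.

Avoid calling the damage permanent while protein remains low, because swimming may just need more of it than crawling does.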